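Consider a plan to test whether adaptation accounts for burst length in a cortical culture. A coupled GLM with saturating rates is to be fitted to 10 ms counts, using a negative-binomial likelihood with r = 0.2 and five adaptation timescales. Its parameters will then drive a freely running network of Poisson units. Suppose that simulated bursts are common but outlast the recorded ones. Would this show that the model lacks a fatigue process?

Begin by noting that the system being tested is less noisy than the one fitted. This matters wherever positive feedback holds activity on a plateau. Departure from the plateau may depend on a random dip as well as on slow restoring forces, and removing dips then looks just like weakening those forces.

In this case adaptation is the restoring force, and the dips are consecutive bins without spikes. At a mean count of one, an electrode is silent in 70% of bins under the fitted distribution, but in 37% under Poisson. An investigator who added a fatigue term might merely be compensating for the simulator, and then give that term a biological meaning.

The inference is therefore unsafe. Common, overlong bursts are just what Poisson sampling of a negative-binomial fit produces, probably because the extra variance serves mainly to extinguish bursts rather than ignite them. Refitting under Poisson produces a different failure, very sparse bursting.

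Repeat the simulation with the parameters untouched, multiplying each unit's mean in each bin by an independent Gamma(shape 0.2, scale 5) variate before the Poisson draw. Compare durations, sizes and intervals with the recording, and consider an extra fatigue process only if the excess length survives.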